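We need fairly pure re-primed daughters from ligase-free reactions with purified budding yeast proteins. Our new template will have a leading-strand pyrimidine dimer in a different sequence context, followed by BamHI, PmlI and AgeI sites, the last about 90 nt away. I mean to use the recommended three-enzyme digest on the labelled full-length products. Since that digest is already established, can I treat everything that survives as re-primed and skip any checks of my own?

Use the digest, but check the survivors. Some lagging-strand daughters survive a single BamHI cut 20 nt past the lesion. The three-enzyme mix, with sites out to about 85 nt, removes nearly all of them while restart strands remain. That distance is a working example, and neither it nor the contamination can be assumed to carry over to your sequence.

1. Cut the labelled products near the origin to remove the other fork's arm, then gel-purify full-length DNA.
2. Copy the whole working digest before changing anything. Use 1 μL each of BamHI, PmlI and AgeI-HF in 1X CutSmart at 37°C for 1 h.
3. Add DpnI (1 μL of a 1:25 dilution) for the final 5 min to remove unreplicated methylated template.
4. Run a portion on a native gel with a denaturing second dimension. This is the essential check, since resistance alone doesn't identify a daughter. Re-primed daughters contain a stalled strand and a restart strand. Okazaki fragments show that lagging-strand daughters remain.
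5. Confirm that the stalled and restart strands vanish with undamaged template and, in a separate reaction, without Mcm10.
6. Find out whether you need the distant sites. The mix may work because it cuts farther from the lesion, or simply because it gives more chances to cut. Split one sample among BamHI alone, a triple dose of BamHI, the farthest enzyme alone, and all three, and examine the strands from each.

Any daughter whose gap ends before your farthest site will be cut. The wide digest therefore selects longer gaps, and its restart signal should be reported as a lower bound. If the triple dose of BamHI cleans the sample equally well, it lets you keep shorter gaps too.

For your preparations, adopt whichever digest clears the Okazaki fragments while retaining the most restart signal.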